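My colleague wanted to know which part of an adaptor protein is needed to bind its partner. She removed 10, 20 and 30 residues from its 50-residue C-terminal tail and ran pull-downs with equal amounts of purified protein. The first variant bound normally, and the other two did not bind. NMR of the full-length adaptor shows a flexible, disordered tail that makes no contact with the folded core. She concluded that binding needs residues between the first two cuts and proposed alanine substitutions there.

A hasty review would get this wrong by rejecting her conclusion because every construct retains some of the tail. That objection has force when cuts fall inside a folded region. The leftover portion can then misfold or inhibit the rest of the protein, so a whole series can be inactive even though removing the entire region would leave a working molecule. In that setting, the remainder has to be tested alone before anyone claims a requirement.

Here, the NMR data show that the tail has no fold to break and does not pack against the core. All three cuts lie within it, and even the deepest stops 20 residues short of the folded part. There is no half-dismantled domain to account for the lost binding.

Her ordinary reading is therefore sound. Residues in the stretch 11 to 20 positions from the C terminus are needed for binding in this assay. She should proceed with short alanine substitutions in the full-length adaptor, starting at conserved positions in that stretch, and repeat the pull-downs.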